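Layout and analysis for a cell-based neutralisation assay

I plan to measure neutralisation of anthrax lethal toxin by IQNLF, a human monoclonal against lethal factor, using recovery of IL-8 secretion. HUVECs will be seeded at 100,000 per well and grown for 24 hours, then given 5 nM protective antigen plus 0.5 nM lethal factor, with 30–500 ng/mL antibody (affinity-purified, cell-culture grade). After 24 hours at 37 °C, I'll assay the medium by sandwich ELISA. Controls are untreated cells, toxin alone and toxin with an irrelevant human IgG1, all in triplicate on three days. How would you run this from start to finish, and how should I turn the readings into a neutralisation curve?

The antibody-to-toxin ratio determines whether you can get a curve at all. Your 30–500 ng/mL is roughly 0.2–3.3 nM IgG against 0.5 nM lethal factor, running from below equivalence to about sevenfold excess. That is a sensible range for a high-affinity neutraliser.

Prepare twofold dilutions from 500 to about 31 ng/mL, and preincubate them with toxin for 30–60 minutes at 37 °C. Treat the controls identically, with irrelevant IgG1 at the top concentration. Replace the medium on the monolayers with equal volumes of these mixtures. After 24 hours, collect and spin the supernatants, then assay them at a dilution within the IL-8 standard curve.

Toxin suppresses IL-8, so neutralisation raises the reading. Using each day's controls, calculate percentage neutralisation as 100 × (sample − toxin alone)/(untreated − toxin alone). The irrelevant IgG1 should sit near zero. Average the triplicates and fit a logistic curve against log antibody concentration, fixing the ends at 0 and 100% if the data support that. Report the geometric mean of the three daily EC50 values, their spread and the toxin concentrations used.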